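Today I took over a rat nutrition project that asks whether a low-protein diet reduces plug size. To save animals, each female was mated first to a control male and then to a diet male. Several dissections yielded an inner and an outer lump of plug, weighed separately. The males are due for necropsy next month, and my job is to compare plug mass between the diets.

I can't assume one lump per male. In bank voles, the inner piece can combine both ejaculates, with only some of the second male's material outside it. Whether rats do likewise is uncertain without isotope labelling, but it would make our diet males look falsely unproductive.

I'll keep the lump weights, treat both males' values as missing in those cases, and report the count. Before necropsy, I'll rest all males for at least a week and collect a single-mating plug from each for the comparison. Seminal vesicle weights can fill in only if they predict those plug masses.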